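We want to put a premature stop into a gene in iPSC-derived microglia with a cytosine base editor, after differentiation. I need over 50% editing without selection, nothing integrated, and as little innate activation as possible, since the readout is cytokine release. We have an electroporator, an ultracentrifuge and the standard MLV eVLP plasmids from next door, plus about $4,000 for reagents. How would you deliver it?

I would use the eVLPs. They deliver transient editor protein and guide without a vector genome, and avoid the DNA and long synthetic RNA that microglia readily sense. Over 50% is plausible, but needs a pilot.

- Check that the Gag fusion carries a CBE, since the standard set often has ABE8e. Otherwise obtain or clone a TadCBE or AncBE4max version, keeping the UGIs.
- For AncBE4max, order the fusion's Gag with human-optimized codons, leaving Gag-Pol unchanged. Native Gag codons can limit how much editor is made and packaged, so recoding may let you use fewer particles. The benefit in microglia or with TadCBE is uncertain, so compare Cas9 per p30 and editing against the native version.
- Screen three or four guides in 293Ts, aiming for an early stop in a shared exon.
- Per 10 cm dish, transfect 0.4 µg VSV-G, 3.4 µg Gag-Pol, 1.1 µg Gag-CBE and 4.4 µg guide plasmid, all endotoxin-free.
- Harvest at 48 hours, filter at 0.45 µm, and treat with Benzonase to reduce plasmid carryover. Pellet through 20% sucrose at about 100,000 g for two hours at 4°C, which is cleaner than PEG, and resuspend at 100 to 300-fold concentration.
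- Try 1, 3, 10 and 30 µl per 50,000 microglia without polybrene, change the medium the next morning, and sequence after five to seven days. A B2M guide gives you a convenient flow control.

Particles can still activate microglia, so measure TNF, IL-6 and CXCL10 at 24 hours and again before your assay. Use the lowest dose that clears 50% and rest the cells for about a week. Include untreated cells and particles with a harmless guide, checking that both respond similarly to your stimulus, since a quiet baseline can hide priming or tolerance. Confirm the phenotype with a second guide.

If editing stalls, try a second dose, then electroporate N1-methylpseudouridine, dsRNA-depleted CBE mRNA with a chemically modified guide. That may edit better, at greater risk of cell loss and interferon induction. I would allow $2,500 for particles, sequencing and cytokine assays, and reserve $1,500 for this fallback.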